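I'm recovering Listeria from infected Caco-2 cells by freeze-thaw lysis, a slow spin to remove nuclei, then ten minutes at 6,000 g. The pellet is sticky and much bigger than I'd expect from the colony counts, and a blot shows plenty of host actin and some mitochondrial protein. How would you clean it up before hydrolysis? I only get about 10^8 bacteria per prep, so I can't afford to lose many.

I'd add a nuclease digestion and a detergent wash. The stickiness is probably DNA from nuclei broken by freezing, which traps actin and debris, and mitochondria also pellet at 6,000 g. A clean pellet of 10^8 Listeria should be only a speck.

1. Resuspend the lysate in PBS with 0.1% Triton X-100, 2 mM magnesium chloride and about 50 U/mL Benzonase. Give it 10 minutes at room temperature, or until it is no longer stringy. Do this before the slow spin, so trapped bacteria are released.
2. Spin at 300 g for 5 minutes. Wash that pellet once and pool the supernatants to recover stragglers.
3. Collect the bacteria at 10,000 g for 5 minutes at 4 °C in a low-binding tube.
4. Resuspend thoroughly in 1 mL of cold RIPA buffer (1% Triton or NP-40, 0.5% deoxycholate and 0.1% SDS in buffered saline), leave for 5 minutes and spin again. This dissolves mitochondria, while the thick wall protects Listeria.
5. Wash twice with PBS and once quickly with water. Stay in the same tube, mark where the pellet should be and leave about 30 µL behind each time.

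Try it on one spare prep, blotting equal fractions before and after and keeping every supernatant. Follow recovery by microscopy as well as plating, since detergent can reduce colony counts without losing the cells.

If actin persists, add a wash with 0.6 M potassium iodide, which depolymerises it. Some is expected because Listeria assembles host actin on its surface. The fallback is a brief proteinase K digestion followed by thorough washing, at the cost of bacterial surface proteins. I'd avoid gradients and filters at this scale because of the losses.

Process uninfected cells alongside to measure the remaining host amino acid background. If this is for isotope analysis, also measure diaminopimelate, which comes only from the bacteria.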